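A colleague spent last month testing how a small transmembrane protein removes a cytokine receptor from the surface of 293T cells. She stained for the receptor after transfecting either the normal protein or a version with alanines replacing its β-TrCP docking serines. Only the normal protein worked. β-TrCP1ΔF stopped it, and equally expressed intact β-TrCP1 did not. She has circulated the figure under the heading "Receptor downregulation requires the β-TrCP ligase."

Her heading should read "requires an intact motif." Both interventions obstruct one site, potentially against any partner, and equal expression does not guarantee equal occupancy.

She should knock out both paralogs, reintroduce β-TrCP, and assay both versions against empty vector in each background. Her original heading stands if the normal protein loses its advantage in the knockout and regains it on rescue. An advantage that remains points to another motif function. Persistence after siRNA would be inconclusive, since some ligase remains. Labs disagree on comparable experiments, so her own cells need testing.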